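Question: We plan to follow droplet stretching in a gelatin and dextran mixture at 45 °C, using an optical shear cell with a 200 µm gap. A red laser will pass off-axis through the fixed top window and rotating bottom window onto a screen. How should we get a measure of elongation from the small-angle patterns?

Best answer: Your beam samples the container along with its contents, and part of that container moves. Whenever apparatus sits in a signal's path, it can add a signal of its own, which may change as different parts come into view.

Droplets stretched along flow give a streak perpendicular to it. In glass-plate rheometers, the fixture or optics can give a similar streak, which comes and goes as the plate turns. For your cell that is only a suspicion, but it would make the droplets seem longer than they are.

To settle it, image the empty cell at several bottom-window angles, with your working beam position, exposure and gain. A single blank could land on a clear patch. If streaks appear, clean the windows and repeat. Mask any that remain, using fixed sectors sized from the blanks, and treat those pixels as missing when plotting intensity against azimuth. If the mask covers the droplets' own streak, report elongation as unresolved until you can measure through clear glass.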